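Dear colleague,

Spinning down yeast lysate is meant to reveal which proteins join stress granules. Yet a protein that forms visible clusters under mild heat can be missing from the pellet while standard markers remain, probably because it lets go during lysis.

Likewise, EDTA splits ribosomes into subunits by removing magnesium, but also loosens their RNA and frees some proteins. Genuine components then look unattached. Both preparations lose vulnerable parts while the bulk comes through.

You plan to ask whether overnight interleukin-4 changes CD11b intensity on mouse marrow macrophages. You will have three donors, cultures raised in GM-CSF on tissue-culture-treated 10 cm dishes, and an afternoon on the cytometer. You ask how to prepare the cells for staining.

Here, too, something must be pulled apart before you measure it, and whatever is exposed may be lost in the process. Detachment is your lysis, and CD11b your vulnerable part. Plenty of live cells could come through with too little signal, distorting the cytokine's effect. The chemistry differs, though: for you, EDTA provides the enzyme-free reference.

Accutase is not neutral towards markers. Five minutes at room temperature plus ten at 37°C dims CD11b on these cells, probably by cleaving it. Use 4 mL for ten minutes on the bench, and collect into cold medium with 10% serum. Many cells will stay put. Scrape them gently and pool them, without warming or waiting longer. For each treatment, check intensity against a dish given EDTA on ice for 15 minutes and scraped.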